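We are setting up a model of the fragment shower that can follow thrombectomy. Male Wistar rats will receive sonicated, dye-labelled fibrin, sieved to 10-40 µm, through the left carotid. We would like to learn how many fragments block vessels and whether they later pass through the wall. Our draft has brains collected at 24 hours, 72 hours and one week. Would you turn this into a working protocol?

The biggest change is to collect the fibrin brains at about one hour. Fragments of this kind are undetectable in Wistar brain vessels and tissue by your first planned collection, even after good delivery. Their fate is unknown, so you could not read their absence as passage through the wall. I would split your two questions between two arms.

For blockage, give 10,000 labelled fragments per rat, mixed with the smallest reliably detectable number of polystyrene beads in a contrasting colour. The beads persist, letting you recognise a failed injection.

For passage over days, give 25,000 beads of 15 µm and 5,500 of 25 µm in 200 µl of PBS containing 2% BSA, and collect on days one, three and seven. Expect this dose to open the blood-brain barrier and swell the injected side. Almost all beads will start inside vessels, with roughly half leaving or outside after a week. Report that as bead behaviour, since cultured endothelial cells take up beads and fibrin differently.

Use the same surgery in both arms. Tie off the external carotid and occipital arteries temporarily, inject the common carotid with a 29 G needle, control the bleeding and release the ties. Five minutes before perfusion fixation, give 1 mg/kg fluorescent tomato lectin intravenously. Stain sections for laminin and classify each particle as inside, leaving or outside. Drop animals whose bead counts fall far short for their dose, and budget for losing about a fifth.

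Evidence for the one-hour window is limited, so begin with a few co-injected rats at 1 and 24 hours. If you find no beads, correct the surgery. If you find beads without fragments at one hour, check the dye and collect earlier. If fragments appear only at one hour, stain for fibrin to look for dye loss and keep the early endpoint. Add later fibrin groups only if fragments are still there at 24 hours.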